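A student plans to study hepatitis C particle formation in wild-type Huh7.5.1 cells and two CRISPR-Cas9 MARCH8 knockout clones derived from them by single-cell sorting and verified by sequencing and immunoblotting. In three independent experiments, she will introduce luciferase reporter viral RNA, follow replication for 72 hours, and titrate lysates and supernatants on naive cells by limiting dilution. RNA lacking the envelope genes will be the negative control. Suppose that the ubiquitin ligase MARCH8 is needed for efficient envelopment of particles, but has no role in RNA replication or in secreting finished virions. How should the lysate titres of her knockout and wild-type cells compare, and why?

The knockouts are single-cell clones, and Huh7-derived clones can differ in how well they support hepatitis C replication, regardless of the gene edited. A poorly permissive clone would give low titres for that reason alone. However, she has two clones to compare, and her luciferase time courses will expose any substantial difference in RNA delivery or replication. With matching curves and agreement between clones, clonal variation is an unlikely explanation.

Titrating a lysate counts infectious particles that have been assembled but not yet released. Hepatitis C virus acquires its envelope by budding into the endoplasmic reticulum, and it needs that envelope, carrying E1 and E2, to enter naive cells. Any RNA or unenveloped core that accumulates therefore adds nothing to the titre. A secretion block would preserve or raise intracellular infectivity, but here fewer infectious particles form in the first place.

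Both knockout clones should have lower lysate titres than wild-type cells, with roughly proportional falls in supernatant titres and similar replication. The envelope-deleted control should replicate but yield no infectivity.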